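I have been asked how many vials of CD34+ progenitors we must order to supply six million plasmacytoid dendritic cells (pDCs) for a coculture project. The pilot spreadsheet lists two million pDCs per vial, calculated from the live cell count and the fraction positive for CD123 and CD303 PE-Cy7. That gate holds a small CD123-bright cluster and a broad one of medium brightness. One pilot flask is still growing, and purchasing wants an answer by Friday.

In CD34-derived cultures, CD123-intermediate cells can capture a CD303 antibody without expressing CD303, probably through the high-affinity Fc receptor CD64. If that happened here, the yield is inflated by about (high + intermediate)/high, and three vials could leave us severalfold short.

Our existing controls cannot reassure me. The fluorescence-minus-one tube contains no CD303 antibody to capture, and an ordinary Fc block can leave the binding intact. Buying another conjugate, even an Fc-engineered one, may not help either.

What I most need is a stain with purified human IgG and a commercial blocker together. I will divide cells from the flask among no block, our usual block, IgG, TruStain FcX, and IgG plus FcX. Because PE-Cy7 is a cyanine tandem that can itself stick to cells, a sixth tube gets IgG plus monocyte blocker. I will begin at 2.5 µL per blocker in 50 µL total and titrate our IgG stock. The tubes will stand for 15 minutes at room temperature, then receive antibodies with no wash.

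After gating live, lineage-negative, CD11c-negative cells, I will read CD303 intensity and percent positive in each CD123 cluster. I want the condition that lowers the intermediate signal most while leaving the bright cluster stained. Intermediate cells that lose it go down as CD303-negative. If they keep it, I will sort them and check CLEC4C mRNA. If restaining falls through, I will mark their signal unverified and possibly nonspecific.

Yield per vial is then live cells per vial multiplied by the fraction of live cells that are CD123-high and still CD303-positive within that gate. I will divide six million by this and round up.

Some intermediate cells might mature later, but I cannot budget on that. The blocking advice rests on few donors and one protocol, so our own tubes will decide the order.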